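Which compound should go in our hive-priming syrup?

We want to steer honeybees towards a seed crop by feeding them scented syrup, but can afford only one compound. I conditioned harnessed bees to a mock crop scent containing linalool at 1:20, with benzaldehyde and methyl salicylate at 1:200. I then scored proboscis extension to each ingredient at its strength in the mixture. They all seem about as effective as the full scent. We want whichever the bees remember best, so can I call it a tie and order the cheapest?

Your scores are all yes/no responses at training strength, where even a poorly remembered odour can trigger extension. The tie may therefore be a ceiling. Before ordering, train fresh bees and test every ingredient at 1:2000, tenfold below your weakest training concentration, followed by 1:200 and 1:20. Check in separate bees that each can be learnt and discriminated at 1:2000, so that failure reflects memory. Shortlist whichever keeps its response closest to the full scent's at that dilution. If all three still match the full scent, dilute further.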